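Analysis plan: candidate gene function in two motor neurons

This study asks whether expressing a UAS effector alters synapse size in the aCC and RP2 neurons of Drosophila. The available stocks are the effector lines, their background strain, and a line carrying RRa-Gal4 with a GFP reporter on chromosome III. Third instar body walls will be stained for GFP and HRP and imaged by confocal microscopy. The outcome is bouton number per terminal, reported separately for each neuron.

**Eligible genotypes.** Conclusions about RP2 will be drawn only from larvae homozygous for the driver-reporter chromosome, D. In third instars, heterozygotes are expected to label only aCC (muscle 1), whereas homozygotes also label RP2 (muscles 2, 9 and 10). A standard outcross could thus yield a false negative for RP2 and will be analyzed for aCC alone.

**Breeding.** For an effector, U, on chromosome II, we will establish U/U; D/D through double balancers and cross it to D/D, obtaining U/+; D/D. An effector on III will be recombined onto D in females, checked for all transgenes, and crossed to D/D. Remaining balancers must carry Tubby or a fluorescent marker. Unmarked backcrosses are excluded because, with U unlinked, three quarters of the progeny have the wrong genotype.

**Controls.** Each group will be compared with effector-free larvae of identical driver and reporter dosage. Terminals on muscles 9 and 10 will serve as internal staining controls in heterozygotes, but will be considered targeted in homozygotes.

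**Validation.** Support for the dosage effect is qualitative, and findings differ among laboratories. Before the main collection, we will therefore stain each final genotype at the study's stage and temperature, look for RP2 posterior to aCC in the nerve cord, and tabulate the proportion of hemisegments labeled at each muscle. Knockdown or overexpression will be confirmed in each cell type. Neither higher temperature nor amplified staining will replace the second copy untested.

**Scoring.** Because each muscle has several inputs, a blinded observer will count only boutons traceable to the identified neuron. An HRP-positive terminal lacking GFP will be recorded as unlabeled, never as zero boutons. Counts will be averaged per neuron type within each larva, and genotype differences reported with confidence intervals.

**Interpretation.** Absent GFP does not rule out weak Gal4 activity, and a single copy can act in both neurons in embryos and first instars. Heterozygous phenotypes will therefore not be described as arising from aCC-specific targeting throughout development.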